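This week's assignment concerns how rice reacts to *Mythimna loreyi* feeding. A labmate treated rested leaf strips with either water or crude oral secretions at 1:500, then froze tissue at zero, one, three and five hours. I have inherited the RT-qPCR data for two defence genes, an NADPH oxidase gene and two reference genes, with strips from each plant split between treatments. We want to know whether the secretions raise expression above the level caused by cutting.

Crude secretions on rice strips would worry me if the readout were luminol. In that assay they suppress the light used to report H2O2, and dialysis is needed to uncover the burst. These numbers, however, come from amplifying cDNA made from extracted RNA. Even the oxidase gene is being measured as a transcript, so there is no luminol reaction to inhibit. Crude material works for gene expression, and it keeps small elicitors that dialysis could remove.

I will analyse the experiment as it stands. After checking melt curves, negative controls, primer efficiencies and reference stability, I will subtract the mean reference Ct from each target Ct. Then I will subtract the corresponding water value for the same plant and time to obtain ΔΔCt. Provided efficiencies are near 100%, fold change is 2^(−ΔΔCt).

The time-matched water strips account for cutting. I will do the statistics on the Ct scale, treating plants as replicates, and plot fold changes with confidence intervals as the response to whole secretions.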